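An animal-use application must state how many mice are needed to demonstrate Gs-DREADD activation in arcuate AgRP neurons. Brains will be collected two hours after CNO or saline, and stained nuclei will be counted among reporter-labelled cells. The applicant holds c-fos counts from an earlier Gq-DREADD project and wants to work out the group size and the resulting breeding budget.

Each mouse yields a percentage of labelled cells stained. With between-mouse standard deviation σ, the group difference Δ has standard error σ√(2/n). For 80% power at two-sided α = 0.05, Δ must span 2.8 standard errors. Adding a small-sample correction gives n ≈ 16(σ/Δ)² + 1 per group.

Gq induces c-fos here, but Gs can phosphorylate CREB without doing so. The c-fos Δ then approaches zero, making n enormous. Budget instead from Δ and σ in a phosphorylated CREB pilot, staining both markers because the evidence is sparse.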